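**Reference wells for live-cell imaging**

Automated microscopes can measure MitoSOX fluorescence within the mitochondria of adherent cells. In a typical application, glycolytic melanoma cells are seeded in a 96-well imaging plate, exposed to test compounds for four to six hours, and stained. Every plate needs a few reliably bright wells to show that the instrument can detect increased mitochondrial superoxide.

Most workers first spike rotenone and antimycin A into the growth medium. With glucose available, however, even heavily dosed wells may remain faint. A strong signal can require simultaneous glucose withdrawal, which does little by itself.

After two warm PBS rinses, incubate reference wells for 4–6 hours in glucose-free medium containing 0.5 µM rotenone and 100 µM antimycin A, lowering the latter if possible. Then stain and image viable cells. Because reports conflict, validate each line on a plate containing treated and vehicle wells, both fed and deprived of glucose.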